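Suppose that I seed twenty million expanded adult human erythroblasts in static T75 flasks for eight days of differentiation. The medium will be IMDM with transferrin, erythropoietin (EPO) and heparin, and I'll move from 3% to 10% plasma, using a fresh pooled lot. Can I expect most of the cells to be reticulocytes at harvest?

Your plan improves a minor share of the mixture while keeping the major share. An enrichment can't be counted on to correct the solution it is added to, which still sets much of the cells' environment.

About nine-tenths of your liquid remains IMDM, with nutrient and salt concentrations unlike blood's. Expect around a quarter of the cells to enucleate by day 8, leaving you well short.

The base is itself a limit at this stage, even with 10% plasma. Replace it with human plasma-like medium (HPLM), and you can expect over half to enucleate, with higher cell numbers too. That finding comes from a single laboratory and remains unexplained. Add 3 U/mL EPO, 500 µg/mL holo-transferrin and 2% human serum, going no lower on serum. Drop the plasma and heparin, and feed on days 3 and 6.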